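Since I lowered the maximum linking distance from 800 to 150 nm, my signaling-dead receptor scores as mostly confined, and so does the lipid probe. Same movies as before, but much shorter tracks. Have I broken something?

Your movies are fine, but 150 nm is almost certainly too tight. The tracker now breaks a track whenever a molecule takes a larger step, leaving short fragments of unusually small steps that score as confined. Your lipid probe doing the same thing is the giveaway.

For example, at 0.5 µm²/s and 20 ms per frame, the root mean square step is 200 nm, so your cutoff would reject over half of the real steps.

1. Go back to 800 nm and estimate D for the lipid probe, presumably your fastest sample.
2. Set the limit to about three times the root mean square step, which is √(4DΔt + 4σ²), where Δt is the frame interval and σ is the localization precision. That gives roughly 600 nm in this example.
3. Check that the step-length histogram tails off before the limit. A cliff means you're still losing steps.
4. Rerun everything with that setting, scoring confinement only in tracks of about 20 frames or more. The lipid should be mostly free again, and changing the limit by 20% should make little difference.

If you lowered the limit because tracks were jumping between neighbors, reduce gap closing to one frame or analyze later frames, after bleaching has thinned the spots. Then label more sparsely next time.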